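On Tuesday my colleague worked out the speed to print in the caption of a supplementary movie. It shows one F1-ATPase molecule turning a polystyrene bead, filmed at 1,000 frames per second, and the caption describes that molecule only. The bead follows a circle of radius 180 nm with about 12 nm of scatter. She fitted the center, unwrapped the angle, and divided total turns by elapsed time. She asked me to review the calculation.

Divide total turns by elapsed time, just as she did. Relying on clear circles misleads when they stand in for a population, because faster rotors may be hidden among the discarded blobs. Those noisy tracks also lose turns at the center, so population work needs directional power spectra for selection and speed. Her number describes only the molecule on screen, so there is no sample to bias, and its orbit is fifteen times wider than the scatter, so false center crossings are no concern. The caption can use her value.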